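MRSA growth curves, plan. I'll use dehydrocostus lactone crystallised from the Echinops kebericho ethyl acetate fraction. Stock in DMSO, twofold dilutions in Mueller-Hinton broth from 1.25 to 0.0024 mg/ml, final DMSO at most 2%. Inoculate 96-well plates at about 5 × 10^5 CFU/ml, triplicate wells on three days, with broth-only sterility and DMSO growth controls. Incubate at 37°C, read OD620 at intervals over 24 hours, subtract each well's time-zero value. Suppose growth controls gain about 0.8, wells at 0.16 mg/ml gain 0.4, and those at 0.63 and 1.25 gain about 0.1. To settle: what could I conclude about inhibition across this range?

Dehydrocostus lactone is lipophilic, and 1.25 mg/ml is about 5 mM, very likely more than broth with 2% DMSO can dissolve. The upper wells will probably be cloudy. Subtracting time zero works only if that cloudiness stays constant, yet particles can form, coarsen or settle over 24 hours. Neither control contains compound, so neither would reveal this.

At these loadings, a drift of roughly a few tenths in either direction is plausible. That is unlikely to explain the whole 0.7 gap at both top doses, so some inhibition is probable. However, a gain of 0.1 could be complete inhibition plus new precipitate, or substantial growth masked by clearing. I therefore couldn't report 50% inhibition at 0.16 mg/ml, an 88% plateau above 0.63, or an MIC.

I'll add uninoculated wells at every concentration, subtract their readings at each time point, and inspect for precipitate. Colony counts at 0 and 24 hours, from controls and from 0.16 mg/ml upward, will show how much growth was really prevented.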